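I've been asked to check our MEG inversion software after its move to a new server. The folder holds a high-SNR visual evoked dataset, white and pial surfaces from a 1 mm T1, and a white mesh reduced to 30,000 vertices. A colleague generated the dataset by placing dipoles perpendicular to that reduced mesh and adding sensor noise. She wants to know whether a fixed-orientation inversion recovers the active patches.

Do the default directions need changing? In a living cortex, columns can cross the white boundary obliquely. There I would use white-to-pial link vectors, which turn dipoles about 25°, and skip full-resolution or patch-averaged normals, whose 10° or so falls below MEG's resolution of roughly 15°.

But these signals were generated along the reduced mesh's own normals, so those directions are correct by construction. Any replacement would only introduce error. I'll keep the ordinary decimated normals, compute the lead fields, invert, and compare the peaks with the positions she chose.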